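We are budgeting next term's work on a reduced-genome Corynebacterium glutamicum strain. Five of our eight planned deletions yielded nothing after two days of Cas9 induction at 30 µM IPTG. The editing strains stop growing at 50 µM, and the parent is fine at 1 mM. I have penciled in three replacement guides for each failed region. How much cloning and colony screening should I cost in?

Budget first for retesting your existing guides, since some replacements may be unnecessary. Keeping cultures growing may have left too little Cas9 for weaker guides, whereas cells can recover from a short exposure far above the arresting dose.

Give washed, previously uninduced cultures 250 µM IPTG for a single generation, then plate without IPTG. Support for this approach is slim, so check survival and editing at neighboring doses, 30 µM and zero. Allow 300 colonies per guide initially. Then cost 3/p colonies for each measured deletion frequency p, and replace only guides that remain impractical.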